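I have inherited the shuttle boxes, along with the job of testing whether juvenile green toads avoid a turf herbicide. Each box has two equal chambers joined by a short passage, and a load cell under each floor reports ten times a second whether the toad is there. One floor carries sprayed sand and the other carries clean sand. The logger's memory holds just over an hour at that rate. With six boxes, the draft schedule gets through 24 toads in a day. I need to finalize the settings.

The memory is being spent on the wrong thing. Load cells share a camera's limitation, which is that they describe only the period when they are running. During the first hour a toad may never leave its starting chamber, and its preference for a resting place may not have appeared. With balanced starts, I could get about 50% for a herbicide that is clearly avoided over a day. That result would be inconclusive, and its confidence interval would not cap the strength of later avoidance.

I will trade reading frequency for duration. One reading a minute for 24 hours is only 1,440 readings per cell, compared with 36,000 in the present hour. Even a reading every 15 minutes should give much the same mean. The schedule becomes four full-day runs of six toads.

For each run I will randomize the treated chamber, balance the starting chambers, and keep both floors equally moist. The normal light cycle can stay, as the cells work in darkness. I must check that evaporation does not shift their baselines enough to confuse detection.

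Readings with the toad in the passage will be excluded, like the boundary strip in an open arena. Each animal's score will be 100 × treated readings / (treated readings + clean readings). I will compare the 24 scores with 50% using a Wilcoxon signed-rank test, and control the false discovery rate if more products follow.

Before trusting the result, I will confirm that the toads entered both chambers and plot hourly and cumulative scores. Support for a day-long test comes from one species in open arenas, and a passage could slow exploration. If the cumulative curve is still sloping at the end, I will lengthen the runs.

Any short pilot that shows nothing will be logged as too brief to decide. Even clear full-day avoidance will apply to sand in these boxes, without proving that toads are safe on sprayed turf.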